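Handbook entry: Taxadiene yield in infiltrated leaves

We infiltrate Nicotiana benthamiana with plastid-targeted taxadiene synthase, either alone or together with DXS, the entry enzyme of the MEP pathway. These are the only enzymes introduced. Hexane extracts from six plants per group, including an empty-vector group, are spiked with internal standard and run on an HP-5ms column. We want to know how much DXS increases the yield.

Integrating m/z 272 and 122 is the usual approach, but it overcounts when HMG-CoA reductase (HMGR), especially its truncated form, raises a nearly coeluting leaf compound with those ions. That case calls for a booster-only control and a search for m/z 218, 203, 175 and 147.

1. Check the constructs, because HMGR overexpression is the trigger. Here the booster is DXS, so proceed normally.
2. Match retention time and spectrum to a taxadiene reference to confirm identity.
3. Integrate, normalize to internal standard and leaf mass to make samples comparable, and report the gain.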